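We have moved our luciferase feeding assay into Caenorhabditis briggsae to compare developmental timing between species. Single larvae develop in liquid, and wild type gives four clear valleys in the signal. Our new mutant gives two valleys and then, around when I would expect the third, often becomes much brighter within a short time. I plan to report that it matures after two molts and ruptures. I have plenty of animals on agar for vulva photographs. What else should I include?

Include pictures of heads, taken from the animals in your assay wells. In C. elegans, brightening in place of a valley can accompany a molt in which the pharyngeal cuticle stays attached. If that is happening here, both early maturation and rupture could be wrong. The evidence concerns the fourth molt of one double mutant, and the extra light is unexplained, so treat this as a possibility to test in your species.

First, run the assay again and end it once the brightening has occurred. Pipette out each worm and note its well, taking any mutants without brightening as comparisons. Your agar animals could mislead you, because the failure may depend on growth in liquid.

Next, image both head and vulva by DIC. Look for old cuticle still joined to the mouth plug and for a pharynx pulled partly outward. Claim rupture only where tissue has come through the vulva.

If shedding failed, describe two finished molts and a third attempt, specify the medium, and avoid using the brightening as a time of death. If they truly ruptured, two molts is only a lower bound.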